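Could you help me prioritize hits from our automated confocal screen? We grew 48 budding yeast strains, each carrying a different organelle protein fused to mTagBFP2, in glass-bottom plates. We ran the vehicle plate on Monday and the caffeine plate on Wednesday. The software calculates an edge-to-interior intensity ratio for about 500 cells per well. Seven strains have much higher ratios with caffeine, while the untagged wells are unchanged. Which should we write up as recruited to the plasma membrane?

Many mTagBFP2 fusions in budding yeast show false plasma membrane signal that varies from run to run. Your seven hits could therefore reflect a difference between Monday and Wednesday that has nothing to do with caffeine. Measuring more cells per well cannot resolve this, and untagged wells only check autofluorescence.

I would hold off on ranking and do the following.

1. Remake the seven candidates with GFP, preserving each promoter, linker, tagged end and copy number. This step matters most.
2. Put the blue and green versions on one plate, each with vehicle and with caffeine.
3. Run that layout from fresh cultures on three or more days.
4. Fix a ratio cutoff for calling a ring, check it against the images, and calculate the fraction of ringed cells separately for each run.
5. Advance only proteins whose GFP version responds consistently. List those with exclusively blue rings as probable tag artifacts.

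Nobody knows how often this artifact occurs, so I cannot predict how many hits will survive. Each candidate needs its own test.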